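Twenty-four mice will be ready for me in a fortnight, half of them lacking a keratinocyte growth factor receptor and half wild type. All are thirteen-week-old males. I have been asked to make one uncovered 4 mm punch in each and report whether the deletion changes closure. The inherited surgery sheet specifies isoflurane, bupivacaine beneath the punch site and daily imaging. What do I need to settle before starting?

First I need to get the bupivacaine replaced with sterile 0.9% saline. It holds back early closure of mouse wounds and can hide a genuine genotype effect. That is established for transglutaminase 2 in male 129 mice, so for my receptor I will treat it as a live possibility. Dosing everyone is no defence, since the genotypes could respond differently, and daily imaging would not bring a hidden gap back.

I'll keep the isoflurane and work out uniform pain relief and monitoring with our vet. Both genotypes will go through surgery together. With the camera height fixed and the files coded, I'll convert each area to a fraction of day 0.

The drug does not give the same results in every lab, so I'll request spare wild types and randomise them to bupivacaine or saline alongside. If it acts here, I expect bigger wounds for about five days, and I'll have the shared sheet amended.

My twenty-four will go without it regardless. I'll report their area under the curve for days 0–5 first and the full course separately.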